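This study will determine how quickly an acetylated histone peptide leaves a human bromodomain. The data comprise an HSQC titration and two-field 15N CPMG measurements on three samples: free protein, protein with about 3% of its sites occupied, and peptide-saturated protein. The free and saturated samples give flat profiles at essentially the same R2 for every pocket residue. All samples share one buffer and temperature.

We will apply the conventional two-state fit to the partly occupied sample. Fixing the population and freeing the bound R2 would be necessary if exchange within the complex raised that rate, since a shared R2 would then inflate Kd. Here, the saturated sample shows directly that both states relax alike.

We will therefore float global kex and bound fraction pB, one |Δω| per residue, and a common R2 for both states per residue and field. We will report koff = (1 − pB)kex and routinely compare the implied affinity with the titration value.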